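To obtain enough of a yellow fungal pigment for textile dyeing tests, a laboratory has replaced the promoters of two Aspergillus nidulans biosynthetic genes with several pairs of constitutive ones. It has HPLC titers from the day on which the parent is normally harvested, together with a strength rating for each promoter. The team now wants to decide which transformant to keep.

Compare the transformants over full production curves, each at its own best harvest time.

The reason follows from how pigment accumulates. During steady production, titer is approximately r(T − a), where r is the rate, T is harvest time and a is onset. After production stops at time b, titer is r(b − a), ignoring losses. A harvest during production thus captures only (T − a)/(b − a) of the final amount. New promoters can move both a and b, so that fraction differs among strains and can reverse their ranking. Strength ratings supply neither time.

Sample parent and transformants in triplicate every 12 h, more closely around onset, for at least 96 h and until titers plateau. Record pigment and dry biomass. Follow promoter reporters alongside, calculating (sample activity − promoterless activity) / dry biomass, and verify expression with RNA. Include single replacements and select on pigment, because r also depends on balance between the genes.

Evidence for delayed production is limited and comes from Streptomyces, so let the fungal curves establish any shift.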